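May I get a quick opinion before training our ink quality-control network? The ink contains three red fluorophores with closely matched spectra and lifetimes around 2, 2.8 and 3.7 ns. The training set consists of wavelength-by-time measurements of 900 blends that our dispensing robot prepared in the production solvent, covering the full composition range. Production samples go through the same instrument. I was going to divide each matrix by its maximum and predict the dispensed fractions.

Go ahead and divide each matrix by its maximum. Similar spectra become a trap when a network learns from summed pure references, whose fine spectral features actual mixtures may not share. That is when you would mask weak channels and equalize the decay heights. Your robot made physical blends, so whatever mixing does to the spectra is already represented in training. Apply identical preprocessing to production samples, and estimate your error from separately prepared blends kept out of training, preferably measured on another day.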